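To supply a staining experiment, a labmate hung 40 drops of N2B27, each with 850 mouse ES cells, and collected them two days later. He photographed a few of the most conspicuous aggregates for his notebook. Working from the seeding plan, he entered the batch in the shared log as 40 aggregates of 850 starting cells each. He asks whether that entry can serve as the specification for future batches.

Mouse ES cells at this density in N2B27 hanging drops typically form multiple aggregates of uneven size. One apiece is the rule for serum/LIF drops and for N2B27 in round-bottomed wells. His entry therefore probably understates number and overstates size. Evidence on the extent is slight, so next time he should photograph about ten intact drops, measure every aggregate and calculate the mean count, k. He should log 40 × k × the fraction recovered, averaging at most 850/k starting cells. If batches must be uniform, he should use non-adherent, round-bottomed wells.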